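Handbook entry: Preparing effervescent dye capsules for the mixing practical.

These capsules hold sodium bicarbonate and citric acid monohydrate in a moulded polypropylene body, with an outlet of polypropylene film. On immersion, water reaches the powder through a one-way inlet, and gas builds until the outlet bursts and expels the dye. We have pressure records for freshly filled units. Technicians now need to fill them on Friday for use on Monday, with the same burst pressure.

Dry the acid and keep the capsules dry, as usual for effervescent products.

Drying costs burst pressure when the outlet is gelatin, which appears to weaken while wet. Removing the acid's own water slows gas generation, so such an outlet has longer to soften and gives way at a lower pressure. Our body and outlet are polypropylene, which keeps its strength in water. A slower capsule should simply reach the same threshold later.

1. Vacuum-dry the acid at 55 °C for three nights, because its water can start the reaction during storage.
2. Mix and fill in dry air, since the powder can take up moisture again. Allow for the lost water when weighing the acid.
3. Heat-seal the capsules in foil in that same air, so that no damp air is enclosed.
4. Fire five fresh and five stored capsules while recording pressure. This confirms that they reach the required pressure and that the wait suits the class.

The outlet needs no protective coating.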